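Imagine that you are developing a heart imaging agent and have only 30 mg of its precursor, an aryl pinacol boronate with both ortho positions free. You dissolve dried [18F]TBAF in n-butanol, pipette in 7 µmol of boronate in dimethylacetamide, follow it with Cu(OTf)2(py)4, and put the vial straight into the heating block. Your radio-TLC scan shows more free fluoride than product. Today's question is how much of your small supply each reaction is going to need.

A radiochemist would notice at once that the copper went in last. It never had time with the fluoride before the boronate was present. Your instinct may be to add precursor, and that would probably help, but you could be paying for something that five minutes of stirring would give you. Letting copper and fluoride mix first can about double conversion when precursor is scarce. We suspect that they form a complex that transmetalates more readily, but that remains a hypothesis.

So here is what you do. Weigh out 7 µmol of boronate, remembering that milligrams equal micromoles times molecular weight over a thousand, and dissolve it in 300 µL dimethylacetamide. In another vial, dissolve equimolar copper complex, about 4.9 mg, in 100 µL. Dry your fluoride with just 0.75 µmol tetrabutylammonium bicarbonate and redissolve it in 200 µL n-butanol. Keep that one-to-two solvent ratio, because conversion suffers as the alcohol is removed.

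Now comes the part to underline. Add only the copper, and stir for 5 minutes at room temperature. Then add the boronate, stir at 110 °C for 10 to 15 minutes, cool, and quench with 1 mL water.

Will it help your molecule? The evidence is narrow, and five minutes is merely a time that works, so repeat the reaction with and without the wait. It is unlikely to overcome ortho crowding, and other fluoride sources or precursor classes need their own test.

Only now can you answer today's question. Keeping the stir, step boronate and copper down together until you approach your minimum acceptable conversion. Allow for decay by heating for the t minutes that maximize conversion × 2^(−t/109.7). Then confirm identity by HPLC co-injection, and inject authentic protodeboronated arene as well, since it can elute beside your tracer and compete for the same target.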